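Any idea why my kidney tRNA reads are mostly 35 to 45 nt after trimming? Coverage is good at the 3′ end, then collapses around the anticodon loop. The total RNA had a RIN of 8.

Most likely your reverse transcriptase is stopping at modified bases. It starts from the 3′ end and reaches position 37 after about 40 nt, where m1G, m1I, ms2t6A and wybutosine derivatives can block it, with m3C32 just beyond. That fits your read lengths well.

The main alternative is real cleavage in the anticodon loop. Kidney readily produces tRNA halves during ischemia or slow collection, and a RIN of 8 doesn't exclude this because it reflects rRNA integrity.

After confirming that the reads end at an adapter, rather than being shortened by quality trimming or a 50-cycle run, I'd check these:

- Plot read endpoints for each tRNA. Sharp stops just before known blocking modifications, with longer reads from tRNAs lacking them, indicate stalling.
- Look at when the second adapter is added. If both are ligated to RNA before RT, stalled cDNAs cannot amplify, so real fragments become the leading explanation. Circularization or ligation to cDNA captures both kinds.
- Run a northern on the input with a 3′ probe against an affected tRNA. This is the most direct test, as mostly full-length signal puts the problem in library preparation, while a strong band around 40 nt shows cleavage.

For stalling, switch to TGIRT or Induro under mim-tRNAseq conditions, using low salt at 42 °C for up to 16 hours. If you need to keep your enzyme, pretreat with wild-type AlkB plus the D135S mutant to remove m1A, m3C and much of the m1G. Bulky modifications will remain, and you'll need an untreated aliquot if you want to map methylation.

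For cleavage, freeze tissue immediately, homogenize it straight into TRIzol without thawing, and gel purify the 60 to 100 nt fraction. Check that the final library selection retains full-length inserts too.

Your existing reads may still support rough counts by anticodon family, but isodecoders will often be ambiguous, so try the fix on two samples before remaking everything.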